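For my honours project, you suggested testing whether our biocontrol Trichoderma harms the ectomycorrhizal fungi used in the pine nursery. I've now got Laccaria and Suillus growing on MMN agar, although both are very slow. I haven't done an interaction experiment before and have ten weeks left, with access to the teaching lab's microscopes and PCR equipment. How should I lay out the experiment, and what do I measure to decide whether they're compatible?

I'd run dual cultures on MMN, giving the slow fungi a head start so that Trichoderma doesn't simply swamp them.

- Start now, with eight plates per species for each treatment, plus spares. Grow them at 20 to 23 °C in darkness for three to four weeks, until about 2 cm across.
- Add a Trichoderma plug 3 cm from the colony edge, or a sterile plug for controls. Include Trichoderma alone, and box those plates and the pairings separately from controls.
- Measure growth towards the plug every two days for two weeks, and examine contact zones for coiling and collapsed hyphae.
- Transfer plugs from challenged and control colonies to MMN with about 2 mg/L benomyl, which suppresses Trichoderma but generally spares these basidiomycetes. Test that beforehand, and allow three weeks for regrowth.

Survival is your main measure, because overgrowth alone doesn't prove harm. Regrowth comparable to controls supports compatibility, while repeated failure with damaged hyphae indicates antagonism. PCR adds little, as it detects dead fungus too.

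Plates can exaggerate harm, so if the nursery has already mycorrhizal seedlings, treat ten at its usual Trichoderma rate now and leave ten untreated. After eight weeks, compare the percentage of mycorrhizal tips, scoring 100 per seedling blind. Otherwise, limit your conclusion to compatibility in culture.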